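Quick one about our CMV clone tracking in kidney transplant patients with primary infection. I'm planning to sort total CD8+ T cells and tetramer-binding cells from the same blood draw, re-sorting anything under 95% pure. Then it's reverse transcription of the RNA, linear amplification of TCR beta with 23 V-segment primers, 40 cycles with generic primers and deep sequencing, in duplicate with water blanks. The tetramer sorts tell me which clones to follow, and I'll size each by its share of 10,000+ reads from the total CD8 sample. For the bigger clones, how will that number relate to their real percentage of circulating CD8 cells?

Consider what a CMV-specific cell goes through. It leaves the blood as a recently activated effector, waits through separation and staining, and passes through the sorter once or twice before lysis. If it binds tetramer, it may signal, internalize its receptor or die. That could distort the tetramer fraction, but you only take clone identities from there. A cell in a separate total CD8 aliquot gets no such stimulus, and if kept cold and lysed promptly it should retain its TCR message.

The cell then contributes transcripts, so an activated clone could be overcounted if it carries more TCR beta RNA than its neighbours. However, this is a constitutively expressed gene, without the enormous induction seen for cytokines, and losing surface receptor does not mean losing the message. Making a 1% clone look like 10% would take about a tenfold difference, whereas I would expect roughly twofold or less.

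Finally, each cDNA meets its V primer, and some are copied more efficiently than others. Because that step is linear, the differences do not compound. The 40 exponential cycles use shared primers on similar templates, which leaves much less room for bias.

For the bigger clones, read share should therefore approximate the real percentage of circulating CD8 cells. A clone at 5% gives about 500 of 10,000 reads, with counting error of roughly 0.2 percentage points, and 95% purity changes little. Report it as an estimated frequency, allowing up to roughly twofold for an individual clone's expression and priming.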